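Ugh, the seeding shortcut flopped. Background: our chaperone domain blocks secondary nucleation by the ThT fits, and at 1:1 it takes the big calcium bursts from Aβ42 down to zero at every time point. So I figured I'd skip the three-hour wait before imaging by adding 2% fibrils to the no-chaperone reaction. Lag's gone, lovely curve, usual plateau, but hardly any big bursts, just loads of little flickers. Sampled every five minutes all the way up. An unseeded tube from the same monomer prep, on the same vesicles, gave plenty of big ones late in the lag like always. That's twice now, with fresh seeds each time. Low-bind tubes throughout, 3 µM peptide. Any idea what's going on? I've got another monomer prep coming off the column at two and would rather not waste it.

My bet is that the big bursts need something made during the lag you skipped. Seeding at 2% gives plenty of secondary nucleation, so that alone evidently isn't enough. In order of likelihood:

1. The bursts come mainly from primary oligomers, and seeds use up the monomer before these accumulate. The flickers are probably secondary oligomers. Blocking fibril surfaces should leave primary production intact, so your chaperone's zero suggests that it also neutralises the burst species, which ThT fits would miss. The fix is to stay unseeded.

2. The added fibrils mop up the burst species, in which case fewer seeds may help.

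At two, keep the monomer on ice and start your usual unseeded reaction first, so the prep yields data regardless. Run 0.1% and 0.5% seeds alongside to see whether a shorter lag keeps the bursts, though I'd expect fewer.

Late in the unseeded lag, split a sample three ways, add buffer, 2% seeds or 1:1 chaperone, and image each after five minutes, counting bursts and flickers separately. Losing bursts with seeds points to mopping up, while keeping them favours the first explanation. Losing them with chaperone means it acts on existing species or the membrane, so your earlier zero doesn't tell you their origin.

Before calling the bursts primary, try a chemically unrelated secondary-nucleation inhibitor, unseeded, sampling at each reaction's own half-time. It should cut the flickers and largely spare the bursts.

If light seeding fails too, stagger unseeded starts 30 minutes apart so you only sit through the wait once.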